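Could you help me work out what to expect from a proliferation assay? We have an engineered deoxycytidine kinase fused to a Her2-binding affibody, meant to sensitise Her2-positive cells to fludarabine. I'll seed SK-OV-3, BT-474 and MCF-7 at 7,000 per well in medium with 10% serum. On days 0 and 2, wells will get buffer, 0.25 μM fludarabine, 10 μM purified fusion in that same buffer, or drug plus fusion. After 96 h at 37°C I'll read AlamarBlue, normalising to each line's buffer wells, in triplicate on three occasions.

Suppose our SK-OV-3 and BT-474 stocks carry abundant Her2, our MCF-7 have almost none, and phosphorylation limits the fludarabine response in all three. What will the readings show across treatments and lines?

Fludarabine is trapped and activated by intracellular phosphorylation. Since that step is limiting, extra kinase should increase the effect of a low dose such as 0.25 μM.

One concern is that 10 μM enzyme might act independently of Her2. Activation in the medium is unlikely, because ATP is scarce there and the charged product enters cells poorly. Direct toxicity is also unlikely from roughly 0.4 mg/mL of a clean, buffer-matched kinase, and the fusion-only wells would reveal it. Fluid-phase uptake is more credible, since Her2 is saturated while nonspecific uptake keeps rising with concentration. To erase selectivity, however, it would have to rival sustained loading through roughly a million receptors per cell. It could plausibly narrow the difference, and would show up in MCF-7.

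Another concern is endosomal trapping. Most internalised protein will be degraded, but a small cytosolic fraction can turn over drug repeatedly for four days. This should limit the effect's size without necessarily abolishing it.

The likeliest readings are therefore 100% for buffer by definition, near 100% for fusion alone, and a small, line-dependent decrease with fludarabine alone. The combination should give a clear but partial further decrease in SK-OV-3 and BT-474, while MCF-7 stays at or slightly below its drug-only value. The two positive lines need not respond equally, as their growth rates differ. Within each line, a combination reading below the product of the two single-treatment fractions indicates sensitisation, and its concentration in the Her2-rich lines would support targeting.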